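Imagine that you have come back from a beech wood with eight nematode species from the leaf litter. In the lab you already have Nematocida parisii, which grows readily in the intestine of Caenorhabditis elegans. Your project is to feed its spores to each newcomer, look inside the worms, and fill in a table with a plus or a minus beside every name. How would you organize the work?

A minus in that table depends on the condition of the spores as well as on the worm. C. elegans is so easy to infect that even weakened spores may succeed. A barely susceptible species leaves no such margin. So if you work from a tube stored at −80°C, you can lose a real host from your table while your positive control looks perfectly convincing.

What should you do? Keep the parasite growing in live worms, and have your larvae waiting on the day you purify. Filter, count and plate straight away, giving every species the same dose, with C. elegans and spore-free controls alongside. Look for meronts and spores after three days at 23°C, and check the negatives on day five. For the next round, purify again. Only never-frozen spores earn a minus, and even that means just that you detected no infection under those conditions.

Now, the evidence here is sparse. We don't know whether freezing or ageing is responsible, or whether extra spores would compensate. You can test your own stock by trying one preparation on your least susceptible host, first fresh and then after storage.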